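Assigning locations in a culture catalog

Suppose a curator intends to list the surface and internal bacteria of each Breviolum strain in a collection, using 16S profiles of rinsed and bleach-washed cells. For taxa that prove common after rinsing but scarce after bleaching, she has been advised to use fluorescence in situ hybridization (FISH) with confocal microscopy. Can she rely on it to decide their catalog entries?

Yes, FISH can demonstrate internal residence, and transmission electron microscopy can confirm it. Without imaging she risks misfiling endosymbionts: bleach reduces an abundant chlamydial symbiont of Cladocopium to a few percent of reads or less, although it lives partly inside its host. The same could happen in Breviolum.

She should hybridize rinsed, unbleached cells with a taxon-specific probe, include an antisense control, and score orthogonal views of a few dozen positive cells. Clear interior signal establishes at least partial residence, whereas wall-only signal establishes attachment in the cells examined. Entries awaiting images should read "closely associated, location unresolved".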